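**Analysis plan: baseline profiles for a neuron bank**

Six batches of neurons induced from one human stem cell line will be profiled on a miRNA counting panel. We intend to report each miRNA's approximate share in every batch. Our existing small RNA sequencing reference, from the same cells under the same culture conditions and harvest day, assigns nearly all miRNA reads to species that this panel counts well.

Shares from a panel become misleading when an abundant miRNA goes uncounted, as can happen with miR-124 in induced neurons. Such a gap would call for a qPCR-derived estimate and a new total.

Here, the matched sequencing reference shows that whatever the panel misses is scarce. Leaving those species out barely changes the denominator, so estimating them would add little. We will normalize to the panel's positive controls, divide each miRNA's count by the batch total, and report the results as shares of profiled miRNA without inserting any values.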